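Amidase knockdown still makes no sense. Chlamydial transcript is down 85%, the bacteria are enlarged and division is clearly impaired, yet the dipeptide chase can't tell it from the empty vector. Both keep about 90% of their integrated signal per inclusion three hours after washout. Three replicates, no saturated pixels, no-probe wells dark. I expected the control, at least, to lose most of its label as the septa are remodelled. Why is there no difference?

Most likely, your readout cannot see the difference. Chlamydia keeps incorporating retained dipeptide after washout, so the total can stay flat despite rapid turnover. Integrated signal per inclusion counts label wherever it sits, so material removed from one septum and reused in another also looks like retention. With the control retaining 90%, you haven't yet shown an effective chase, while the division defect suggests that the knockdown works.

Start with your existing images. Measure intensity per ring and score whether new division planes are labelled. Bright new septa in the control indicate continued incorporation. Signal mainly outside rings suggests retained fragments or trapped probe, which dark no-probe wells don't exclude.

Next, optimise on the empty vector alone. Excess unlabelled D-Ala-D-Ala competes poorly, so block incorporation with the MreB inhibitor MP265 (125 µM), confirming that it prevents labelling when given with probe. Pulse for 20 to 30 minutes, wash repeatedly with warm medium, and chase with inhibitor or vehicle. Fix at 0, 5, 15, 30, 60, 120 and 180 minutes. Blocked rings should fade within an hour. In spare wells, remove the inhibitor at that point and fix 30 and 60 minutes later. Signal returning without fresh probe reveals stored or recycled label.

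Once control rings fade, compare both strains' half-lives under the block. These describe loss during synthesis arrest, since the inhibitor might alter degradation.

If both strains then lose label equally, residual amidase may be enough for bulk turnover but not for division. In that case, use ring width, shape and constriction frequency as your readouts, and confirm the phenotype by complementation.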